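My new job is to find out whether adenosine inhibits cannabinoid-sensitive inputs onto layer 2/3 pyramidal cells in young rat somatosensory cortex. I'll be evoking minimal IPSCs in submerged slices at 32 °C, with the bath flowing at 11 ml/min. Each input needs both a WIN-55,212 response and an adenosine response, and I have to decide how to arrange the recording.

Most people would save WIN for last, assuming it never leaves, but then I'd be testing unidentified inputs. In warm, rapidly perfused juvenile rat CA1, suppression from 2 minutes of 1 µM clears in roughly 5 minutes. Cortex needs checking, so I'll pilot vehicle, that pulse, a 5–10 minute wash and a CB1 antagonist. I need a dip with WIN alone, full recovery, and no more antagonist effect than in unexposed slices. If that fails, WIN goes last. If it passes, I'll pulse, wash to baseline without antagonist, and apply adenosine.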